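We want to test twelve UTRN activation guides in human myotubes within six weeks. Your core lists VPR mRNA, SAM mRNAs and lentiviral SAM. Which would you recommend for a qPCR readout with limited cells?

I'd use VPR mRNA with synthetic guides. It needs just one mRNA and standard sgRNAs, and avoids the cloning and selection that could consume your six weeks.

Differentiate in 96-well plates for four to five days, then transfect triplicates with MessengerMAX, starting around 100 ng mRNA and 25 ng guide per well. Check delivery with GFP mRNA first, and include non-targeting and proven positive control guides.

Harvest at 48 hours with a direct lysis qPCR kit. Use two reference genes and a differentiation marker such as CKM, since maturity affects UTRN and activation may be only twofold. Make sure your primers detect the isoform you're targeting.

If activation is weak, retest the best sites with SAM mRNAs and MS2 guides. Excess MS2-p65-HSF1 can activate some promoters without a targeting guide, so first titrate that mRNA against a scrambled MS2 guide, starting near 0.35% of total RNA mass. Choose lentiviral SAM only if you need sustained expression.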